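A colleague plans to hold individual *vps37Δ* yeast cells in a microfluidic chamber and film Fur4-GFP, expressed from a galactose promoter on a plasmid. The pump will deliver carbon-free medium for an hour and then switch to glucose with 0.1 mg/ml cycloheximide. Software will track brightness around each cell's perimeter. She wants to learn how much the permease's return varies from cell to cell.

She should refeed with drug-free glucose and end synthesis beforehand by repressing the promoter. Her plan rests on the customary belief that cycloheximide leaves recycling running. With this cargo, mutant and feeding schedule, her dose prevents any detectable return, through a mechanism that has yet to be identified. Watching cells individually doesn't change that, and she could end up scoring cells capable of recycling as nonresponders.

The revised program should deliver galactose for 90 minutes, glucose for 20 minutes, carbon-free medium for 60 minutes, and finally glucose for an hour of filming. A flask culture on the same schedule would let her confirm that uracil uptake rises as the perimeter brightens.

Wild-type cells in a neighboring chamber would help reveal residual synthesis, since they show no return in this assay. She can give a spare chamber of mutant cells cycloheximide if she wants to see its effect, but her estimate of cell-to-cell variation should come entirely from untreated *vps37Δ* cells.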